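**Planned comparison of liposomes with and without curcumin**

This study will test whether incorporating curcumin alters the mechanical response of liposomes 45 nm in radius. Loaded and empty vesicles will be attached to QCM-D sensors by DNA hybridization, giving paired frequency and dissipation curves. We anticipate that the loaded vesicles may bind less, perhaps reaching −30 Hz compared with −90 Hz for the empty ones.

The customary analysis would extrapolate ΔD/|Δf| linearly to zero shift. For DNA-tethered liposomes, however, the ratio grows about 40% per tenfold decline in |Δf|, so the intercept depends on the fitted span, and weaker binding could masquerade as a curcumin effect.

We will instead compare at equal shift, where the shared drift cancels. Size, tether, buffer, overtone and normalization will be matched, and both signals zeroed just before attachment. We will assess curcumin's effect from ΔD at |Δf| = 25 Hz, chosen to lie well above noise and within every curve.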